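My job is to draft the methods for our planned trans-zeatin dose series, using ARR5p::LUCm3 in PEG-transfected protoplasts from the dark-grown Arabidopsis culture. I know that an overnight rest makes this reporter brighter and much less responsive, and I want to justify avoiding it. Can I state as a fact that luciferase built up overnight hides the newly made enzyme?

Most people would reach first for that explanation, because it fits the extra brightness. But masking is only a possibility, and the promoter on the plasmid might instead become less inducible. Normal induction of native transcripts wouldn't settle the cause either. Fortunately, the shorter rest helps in both cases, so I can justify it without a mechanism.

I'll write: "Because overnight resting brightens this reporter but removes most of its response relative to background, luciferin will be added 6 hours after the transfection washes, and hormone one hour later."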